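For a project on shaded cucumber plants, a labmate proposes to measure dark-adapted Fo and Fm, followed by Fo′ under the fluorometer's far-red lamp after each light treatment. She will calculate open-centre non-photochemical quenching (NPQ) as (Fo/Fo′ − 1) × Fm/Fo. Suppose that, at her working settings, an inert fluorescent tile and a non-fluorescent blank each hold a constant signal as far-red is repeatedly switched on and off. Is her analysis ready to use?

The decisive step is to compare far-red on with far-red off on targets that have no photosynthesis, and her tile and blank cover it. On some fluorometers, the built-in lamp makes the measuring beam a little brighter. Fo′ then gains signal that Fo never had, and the formula returns too little NPQ, especially when the two readings are close. A jump on either target would have been grounds for trying a correction, with the blank offset removed and far-red readings divided by the tile's remaining on/off ratio.

Neither target moves in her case. The steady blank shows that far-red adds no offset, and the steady tile shows that the excitation is unchanged. Both hold at the settings she will use on the cucumbers, so Fo and Fo′ will be on the same scale. Applying the far-red factor would merely divide her readings by one.

She should keep those settings and run the analysis as proposed, without a far-red correction.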